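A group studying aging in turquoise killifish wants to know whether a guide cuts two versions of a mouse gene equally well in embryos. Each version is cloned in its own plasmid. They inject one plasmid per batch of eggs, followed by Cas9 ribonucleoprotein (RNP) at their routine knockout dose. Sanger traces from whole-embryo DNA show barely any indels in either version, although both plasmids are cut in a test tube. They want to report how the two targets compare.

**Can they conclude that both targets are edited poorly?**
They cannot. Editing takes place chiefly in nuclei, but their template probably includes abundant untouched cytoplasmic plasmid. If a fraction f is nuclear and the rest is unedited, the measured rate is f times the nuclear rate. A small f could hide both targets' indels. Test-tube cutting cannot settle the matter, because it predicts embryo editing poorly.

**How should they repeat the measurement?**
The main change is to purify nuclei. They should homogenize dechorionated embryos in cold buffer, centrifuge for 8 minutes at 10,000 × g and set the supernatant aside. The resuspended pellet then goes through 1 M sucrose twice, each time for 8 minutes at 5,000 × g and 4°C, before digestion, PCR and TIDE analysis. Both batches should receive about double the knockout RNP dose.

**What would make the new comparison credible?**
The procedure has only limited support, all from zebrafish, so it needs checking in killifish. A cloned endogenous target with a reliable guide should show editing on both plasmid and chromosome, and its nuclear plasmid should be more edited than that in the supernatant.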